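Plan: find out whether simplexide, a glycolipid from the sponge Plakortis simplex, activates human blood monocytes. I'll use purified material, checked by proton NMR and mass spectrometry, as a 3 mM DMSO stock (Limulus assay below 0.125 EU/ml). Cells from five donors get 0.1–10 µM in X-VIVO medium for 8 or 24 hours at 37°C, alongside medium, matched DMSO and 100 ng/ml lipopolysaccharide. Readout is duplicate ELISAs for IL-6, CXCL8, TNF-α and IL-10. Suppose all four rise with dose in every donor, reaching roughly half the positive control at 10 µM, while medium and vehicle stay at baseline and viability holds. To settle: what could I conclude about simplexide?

Let's follow a monocyte into the well. It has just been isolated and settles onto plastic, which can itself induce some CXCL8. At the top dose it also meets 0.33% DMSO. Its neighbours in the vehicle wells experience the same things and stay quiet, and viability holds, so we can set aside handling and injury.

Could it meet endotoxin in those first minutes? Monocytes can respond to tens of picograms per millilitre with these same four cytokines. But we dilute the stock 300-fold, leaving less than about 0.0004 EU/ml, or roughly 0.04 pg/ml. The Limulus assay would have to under-read by hundreds of times or more to explain our response. A spike recovery would check for interference, but masking on that scale is unlikely. A potent non-endotoxin impurity could escape the spectra, though nothing here points to one.

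Over the following hours, our cell releases TNF-α early, then accumulating IL-6 and CXCL8, with IL-10 later. Our two harvests cover that sequence while the cell is still healthy.

We can conclude that purified simplexide activates human monocytes dose-dependently, inducing both inflammatory cytokines and IL-10, with 10 µM giving about half the response to 100 ng/ml lipopolysaccharide. The receptor remains to be identified.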